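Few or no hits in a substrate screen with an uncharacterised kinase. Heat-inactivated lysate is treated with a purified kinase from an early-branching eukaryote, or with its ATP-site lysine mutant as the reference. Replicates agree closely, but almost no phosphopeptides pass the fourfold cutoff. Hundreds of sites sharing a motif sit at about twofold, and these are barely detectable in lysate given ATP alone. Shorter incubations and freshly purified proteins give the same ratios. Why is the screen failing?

The lysine mutant is most likely still active, so the screen is dividing real signal by real signal. Hundreds of sites with one motif, nearly absent with ATP alone, show that phosphorylation worked. A twofold ratio means the reference produces about half as much, so almost nothing can pass a fourfold cutoff. Losing this lysine leaves most kinases near background, but a divergent one can keep this much activity. The wrong lysine may also have been assigned. Unchanged ratios at shorter times argue against saturation, and fresh preparations make degradation or one-off contamination unlikely.

1. Reanalyse the existing data against the ATP-only sample. This should give a provisional substrate list immediately. Treat sites missing from that control as present versus absent, or impute cautiously, so that the best hits aren't discarded. Compare the mutant with ATP alone too, where the same motif should emerge.
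2. Confirm the activity without lysate. Assay equal amounts of both proteins on a peptide from a strong site, at the screen's ATP concentration and at a much lower one, since millimolar ATP can mask a binding defect. Do this even if the mutant is dominant negative in cells, because a partly active protein can still interfere with signalling.
3. Make a better reference. Build several candidates together, since it is hard to predict which change will inactivate a divergent kinase. Use an alignment and predicted structure to locate the catalytic-loop aspartate and change it to asparagine or alanine. The magnesium-binding aspartate is a good alternative. Include an activation-loop mutant too, such as tyrosine to phenylalanine if the kinase is DYRK-like. Purify on fresh resin, assay them beside wild type and a mock purification, and choose one that is soluble, folded and inactive on the peptide before using more instrument time.
4. Repeat with wild type, the new mutant and ATP alone, in at least triplicate. Call hits using both false discovery rate and effect size. Simply lowering the cutoff against the old mutant would leave little separation from noise.

If an aspartate mutant still generates the motif, suspect a kinase that copurifies from the expression host, or wild-type carryover on shared equipment. Mass spectrometry of the preparation can identify either, and dedicated resin plus a second purification step is the remedy. Until then, ATP alone is the more useful reference, with key substrates confirmed individually using purified proteins.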